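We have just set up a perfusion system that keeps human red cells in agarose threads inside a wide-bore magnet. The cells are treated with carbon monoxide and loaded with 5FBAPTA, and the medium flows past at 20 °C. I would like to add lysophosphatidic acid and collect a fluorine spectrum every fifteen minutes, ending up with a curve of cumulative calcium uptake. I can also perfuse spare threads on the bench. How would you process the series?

Such a series is normally processed by following the 5.8 ppm peak against the free peak at 0 ppm, but that curve would rise too slowly. Some incoming calcium enters what seems to be a chelator–protein complex, whose line is undetectably broad at your temperature. Perfusion does nothing to prevent this, since the protein is inside the cells. Expect around a third of the chelated calcium to go unseen.

Treat the live bound fractions as likely minimums, and get your amounts from the spare threads. Keep perfusing them at 20 °C, and harvest at time zero and several later times. Free the cells from the gel, wash them without calcium, and break them by freezing and thawing. Measure these lysates at 37 °C with full relaxation.

Add the area of the broad band at 7–7.5 ppm to the 5.8 ppm area, and divide by the sum of all three. Multiply by chelator per liter of cells, calibrated with a potassium salt spike, and subtract time zero. Process unstimulated threads likewise.

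Support for the one-third estimate is slim, so view one lysate at both temperatures to judge your own loss.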